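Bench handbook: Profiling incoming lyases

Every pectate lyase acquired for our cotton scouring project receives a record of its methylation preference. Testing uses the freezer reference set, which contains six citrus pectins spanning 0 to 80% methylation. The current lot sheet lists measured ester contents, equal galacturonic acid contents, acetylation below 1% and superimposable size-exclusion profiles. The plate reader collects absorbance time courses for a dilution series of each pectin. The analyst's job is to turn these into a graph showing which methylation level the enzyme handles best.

Compare the six substrates directly. Adjustment for chain length is needed when pectins differ in size, because a fragmented product may be cleaved quickly and suggest a false methylation preference. The lot sheet shows matching profiles, so the ordinary comparison is valid for this set.

1. Copy the measured degree of methylation and number-average molecular weight of each pectin into the record. These values supply the horizontal axis and document that the sizes match.

2. Prepare each series from 0.01 to 2 mg/mL at pH 8 with 1 mM calcium. Use the same buffer, temperature and enzyme dilution throughout, since each affects the rate.

3. Read replicate wells at 235 nm in an ultraviolet-transparent plate, alongside enzyme-free blanks. The unsaturated product absorbs at this wavelength, and the blanks reveal any background change.

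4. Take the early linear slope of each trace and subtract its blank. Later readings underestimate activity as cleavable sites run out.

5. Fit v = Vmax·S/(Km + S) for each pectin, with v as initial rate and S as concentration. If the curve does not approach a plateau, record only its initial slope, Vmax/Km, because the separate constants will be unreliable.

6. Inspect any wells where rate falls as concentration rises. Calcium can thicken concentrated pectin, and affected points distort the fit.

7. Compare Km and Vmax/Km across the set. Methylation often has its largest effect on Km, so substrates that look alike in concentrated wells may differ clearly in dilute ones.

8. Graph Vmax/Km against measured methylation, with confidence intervals, and enter the peak or plateau as the preference. State the substrate concentration beside any individual rate you quote, so that others can compare it fairly.

9. Word the entry in terms of overall methylation, since this assay does not reveal how the methyl groups are spaced. The record is then ready to file.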